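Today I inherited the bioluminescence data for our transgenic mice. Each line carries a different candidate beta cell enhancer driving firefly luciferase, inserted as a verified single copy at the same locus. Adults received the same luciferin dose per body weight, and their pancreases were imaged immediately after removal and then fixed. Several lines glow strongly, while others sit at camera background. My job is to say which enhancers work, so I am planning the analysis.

A quick threshold on photon counts would call a pancreas without beta cells an enhancer failure. The camera cannot distinguish silent cells from cells that are gone or have lost their identity. Matching the locus, copy number and dose does not help, and the glowing lines vouch only for their own islets.

I therefore need sections from the fixed tissue, co-stained for endogenous insulin and luciferase. I will sample throughout each pancreas in several mice per line, using an age-matched glowing line to define normal beta cell area and intensity.

Luciferase in insulin-positive cells means active. Normal insulin staining with no reporter supports no detectable adult activity. If insulin is missing too, I must write "inconclusive."

In that case I will restain with control tissue on the same slide, then examine NKX6.1, islet structure and an independent line. Absent insulin would not by itself show that the cells died or that the construct was responsible.

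My report will separate the three groups, give mouse counts, and express successes as a fraction of all lines.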